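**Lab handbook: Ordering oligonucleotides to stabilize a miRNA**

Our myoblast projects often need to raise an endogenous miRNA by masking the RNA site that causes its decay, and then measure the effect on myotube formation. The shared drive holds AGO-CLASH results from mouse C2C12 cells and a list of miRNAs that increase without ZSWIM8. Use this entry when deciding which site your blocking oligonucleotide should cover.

1. Start from all credible chimera sites, without a high read cutoff. Mammalian counts say little about which site triggers decay, and masking an abundant ordinary target will not stop it.
2. Lengthen peaks by about 10 nucleotides upstream before predicting duplexes, so that 3′ contacts are included.
3. Retain UTR and noncoding sites with a perfect seed match, no more than seven successive mismatches beyond it, and at least six successive pairs among the miRNA's last 13 nucleotides. Triggers usually have this architecture.
4. Require positive vertebrate phyloP at both paired segments, because conservation suggests that both contacts matter.
5. Rank by minimum free energy using only the miRNA's 3′ region, with the most negative first. This is the decisive step, since pairing there reshapes AGO, and whole-duplex energy mixes in seed strength.
6. Check that known triggers score well in your ranking, because results have not been consistent between labs.
7. Test about three candidates by knockdown and site deletion before ordering blockers. The miRNA should rise while its passenger stays flat, which argues against increased production.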